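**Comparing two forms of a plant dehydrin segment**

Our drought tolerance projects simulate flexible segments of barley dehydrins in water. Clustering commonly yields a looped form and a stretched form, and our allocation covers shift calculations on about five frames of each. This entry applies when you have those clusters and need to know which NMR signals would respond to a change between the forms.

1. Take each cluster's representative and four neighbors within about 2 Å RMSD, so that each set describes one conformation.
2. Relax them with PM7 inside frozen water shells, which preserve their shapes.
3. **Delete every water.** This matters most. Although waters improve absolute amide proton shifts, five random arrangements add enough scatter to conceal most differences. A continuum's constant offset cancels between forms.
4. Run UCBShift-X, SPARTA+ and PPM first, because these inexpensive predictors can discriminate as well as DFT or better.
5. Compute GIAO shieldings in COSMO (ε = 78.4) to cover more nuclei, and convert them to referenced shifts.
6. Divide each nucleus's absolute difference in means by the square root of the average of its two within-form variances. Accept ratios above 3.29, which implies under 10% overlap for equally wide Gaussians. Test all nuclei, because atom type does not predict success.
7. Flag amides that swap solvent hydrogen bonds for internal ones, since their errors may persist.
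8. Rerun a few residues with waters and compare variances, because support for step 3 is limited and laboratories report mixed outcomes.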